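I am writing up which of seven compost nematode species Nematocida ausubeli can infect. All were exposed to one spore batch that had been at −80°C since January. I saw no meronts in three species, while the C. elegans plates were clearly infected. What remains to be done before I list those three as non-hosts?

Retest all three with never-frozen spores, plated on the day you purify them from live cultures. Storage at −80°C can abolish infection of a barely susceptible species while leaving enough activity for C. elegans, so your control cannot validate those negatives. Have larvae waiting, give equal doses, and repeat the controls. Your positives stand. Call any newly infected species weakly susceptible, and otherwise write "no infection detected under these conditions." Evidence for this loss is sparse, but you can check it by freezing some of the new preparation and retesting any weak host later.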